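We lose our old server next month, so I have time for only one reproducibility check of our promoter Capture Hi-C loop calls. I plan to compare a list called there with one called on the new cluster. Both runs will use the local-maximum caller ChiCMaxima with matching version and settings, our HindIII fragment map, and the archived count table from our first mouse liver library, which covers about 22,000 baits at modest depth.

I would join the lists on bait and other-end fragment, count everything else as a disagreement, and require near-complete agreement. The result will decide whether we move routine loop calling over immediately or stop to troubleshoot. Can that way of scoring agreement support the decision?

An exact join is fair only if two healthy installations should pick exactly the same fragments, so let's see whether they should. A local-maximum caller picks the top of a smoothed profile, and at modest depth a few reads can move that top to a neighbouring HindIII fragment. Between replicate libraries, exact matching could therefore make the same loop look like two different calls, though labs' results on this are mixed.

But that movement needs the counts to differ, and you're giving both runs one archived table. Its sampling noise is identical on both machines. The smoothing, maximum finding and background comparison are deterministic, so with the same version and settings, even a spurious peak should come back in the same place.

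Could the join fail because the labels differ? You're using the same fragment map and table, so bait and other-end identities carry over, and row order doesn't affect a join.

The part we're really assuming is that the same ChiCMaxima version means the same arithmetic. R, its packages or the numerical libraries could differ underneath, and rounding might tip a near-tie in a sparse profile. Still, near-complete agreement leaves room for a few such cases. If it happened often enough to fail your test, the move would be changing your calls, which is just what you want to find out. Allowing a window of neighbouring fragments would hide that.

Then is one library enough? About 22,000 baits give the caller a wide range of profiles, so a systematic difference has plenty of chances to show. Starting from counts leaves alignment untested, but your decision is about loop calling, and that is the step you're exercising.

So yes, that scoring supports the decision. Run the exact join as planned, move over if agreement is near-complete, and stop to troubleshoot if it isn't.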